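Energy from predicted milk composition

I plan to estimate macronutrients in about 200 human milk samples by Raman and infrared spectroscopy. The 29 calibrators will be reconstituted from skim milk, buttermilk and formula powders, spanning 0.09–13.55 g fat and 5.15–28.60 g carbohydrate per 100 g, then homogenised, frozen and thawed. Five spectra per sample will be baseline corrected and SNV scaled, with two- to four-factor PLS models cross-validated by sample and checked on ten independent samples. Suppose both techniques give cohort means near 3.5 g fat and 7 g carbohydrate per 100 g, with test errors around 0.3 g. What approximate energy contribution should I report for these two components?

The conversion uses the general Atwater factors of 9 kcal per gram of fat and 4 kcal per gram of carbohydrate. Because energy is linear in both, you can apply them directly to the cohort means.

Your calibration extends to about four times the cohort's concentrations, so the richest standards could pull the regression and bias predictions for ordinary milk. To matter, that bias would have to be a sizeable part of the values you are reporting. However, both means lie inside the calibrated ranges, and the independent test errors, which include any bias in those samples, are only about 0.3 g. The means are also just what is expected for mature human milk. Even if the whole 0.3 g were systematic and ran in the same direction for both components, the total would shift by only about 4 kcal per 100 g, or roughly 7%. That is too little to change an approximate figure.

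Fat contributes 3.5 × 9 = 31.5 kcal, and carbohydrate contributes 7 × 4 = 28 kcal, giving 59.5 kcal per 100 g. State the conversion factors and note that this subtotal excludes protein.

Report that fat and carbohydrate together supply about 60 kcal, or 250 kJ, per 100 g of milk.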